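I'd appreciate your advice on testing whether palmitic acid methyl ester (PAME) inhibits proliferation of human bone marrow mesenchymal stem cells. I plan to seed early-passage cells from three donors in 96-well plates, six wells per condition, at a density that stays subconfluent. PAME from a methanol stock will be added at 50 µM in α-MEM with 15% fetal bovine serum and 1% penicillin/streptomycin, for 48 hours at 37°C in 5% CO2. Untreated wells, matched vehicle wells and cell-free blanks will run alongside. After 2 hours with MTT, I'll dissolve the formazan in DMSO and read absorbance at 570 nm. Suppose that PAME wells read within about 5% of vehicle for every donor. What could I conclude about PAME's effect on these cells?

You could conclude only that 50 µM PAME has little effect on MTT signal over 48 hours in 15% serum. It could still inhibit proliferation under other conditions.

The serum matters because it supplies roughly 50 µM albumin, comparable to your dose, plus lipoproteins. These can sequester such a greasy ester and greatly lower its free concentration. Serum esterases may also hydrolyse it, and abundant growth factors could override modest inhibition. Vehicle wells reveal none of this.

Run a PAME dose series in 1–2% and 15% serum side by side, each with matched vehicle. Confirm that the low-serum controls still divide, and measure proliferation by cell counts or EdU.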